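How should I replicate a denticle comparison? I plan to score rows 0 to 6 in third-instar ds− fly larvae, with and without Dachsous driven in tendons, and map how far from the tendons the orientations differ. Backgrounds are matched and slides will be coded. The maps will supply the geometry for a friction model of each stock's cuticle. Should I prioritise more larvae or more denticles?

Comparing a transgene with its absence lumps its intended action together with everything else it does. That matters when you name a cause, as when cell growth is attributed to a delivered protein although its empty nanodisk carrier also promotes growth. In your system, distant rows can shift even without Fat, the partner of Dachsous, so such maps can overstate signalling range.

Your model, though, needs only the geometry. Some distant changes may well be unrelated to signalling, but a denticle at a given angle grips the same way whatever turned it. The total difference is the quantity you want.

Keep your two stocks and prioritise larvae, since they are the independent units. Begin with five of each, summarise each row per animal, and let the variance determine how many more you need.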